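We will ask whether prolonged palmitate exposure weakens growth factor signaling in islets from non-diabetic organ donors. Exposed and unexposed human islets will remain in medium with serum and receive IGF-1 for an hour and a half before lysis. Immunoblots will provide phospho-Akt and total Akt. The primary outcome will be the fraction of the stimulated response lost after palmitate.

Measuring a loss requires a response in unexposed islets. Here IGF-1 alone can leave phospho-Akt flat, while adding the sensitizer MSDC-0160 with it raises Thr308 and Ser473 phosphorylation. Because the cause is unknown and laboratories' results differ, we will first compare vehicle, each agent and both in unexposed islets, using phospho-Akt/total Akt within each of several donors. We will retain IGF-1 if it works reproducibly, and check ligand and blot in responsive cells if nothing works. If only the combination works, it will be our positive control, and the outcome will be reported as loss of the combined response.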